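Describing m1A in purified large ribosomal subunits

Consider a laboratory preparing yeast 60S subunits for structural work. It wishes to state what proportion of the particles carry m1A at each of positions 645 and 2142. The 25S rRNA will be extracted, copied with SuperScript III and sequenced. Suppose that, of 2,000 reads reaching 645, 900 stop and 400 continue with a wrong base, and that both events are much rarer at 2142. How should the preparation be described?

The first step is to calculate the signal, S = (stops + mismatches) / arrivals, where arrivals include both stopped and continuing reads. For the supposed counts at 645, S = 1,300 / 2,000 = 0.65. The same calculation is made at 2142. At a confirmed site, S is initially taken as a plausible lower bound on occupancy, the proportion of molecules bearing the methyl group.

Two lower bounds do not reveal which true value is larger, and this matters greatly here. Positions 645 and 2142 are equally methylated in yeast 25S rRNA, but SuperScript III reports only the first at about its true level and substantially understates the second. The resemblance between their neighbouring bases appears to offer no protection. The likely explanation is more frequent bypass with insertion of the correct T, which makes a methylated template look unmodified. Additional reads cannot tell such poor detection from low occupancy.

Where a conclusion turns on a difference between the sites, the procedure continues as follows.

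1. Purify 25S rRNA from two strains, each lacking one of the two site-specific methyltransferases. Each sample then holds one m1A site, which is essential because a nucleoside digest retains no positional information.

2. Digest part of each sample and determine its occupancy, O, by liquid chromatography–mass spectrometry with an isotope-labelled standard.

3. Sequence another part of those same samples and calculate S.

4. Compare S(2142) / S(645) with O(2142) / O(645). A discrepancy exceeding measurement error demonstrates that detection differs between the sites.

For a routine description of the subunits, the sequencing is enough if it is worded correctly. The laboratory should state that plausibly at least 65% are methylated at 645, give the corresponding bound for 2142, and record the contrast as one of signal strength.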